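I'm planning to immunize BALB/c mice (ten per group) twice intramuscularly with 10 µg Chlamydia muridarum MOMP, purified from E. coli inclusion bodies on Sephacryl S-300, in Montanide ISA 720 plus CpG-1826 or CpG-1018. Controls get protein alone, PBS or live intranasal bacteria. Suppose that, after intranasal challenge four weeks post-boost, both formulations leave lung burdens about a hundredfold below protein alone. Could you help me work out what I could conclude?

Let's start with what differs between the groups. The same protein goes into the protein-alone and adjuvanted mice, so the hundredfold reduction comes from adding Montanide plus CpG.

Could that be innate stimulation, given that we have no adjuvant-only group? CpG can induce short-lived resistance to infection, and the emulsion can prolong local exposure. However, we would need an injection into muscle to suppress lung infection a hundredfold four weeks later. That is unlikely, and enhanced MOMP-specific immunity is a much better explanation.

We might also wonder about the preparation. Inclusion-body MOMP lacks the native trimeric structure and may carry E. coli endotoxin. But CD4 T cells, which are central to chlamydial clearance, recognize processed peptides and don't need native folding. Any endotoxin is also present in the protein-alone group, so although it could contribute to adjuvanticity, it would not overturn the comparison.

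We can therefore conclude that both formulations make recombinant MOMP substantially more protective against respiratory C. muridarum challenge in BALB/c mice at this interval, and that CpG-1018 is a reasonable candidate to take forward. PBS tells us whether protein alone helps, and live immunization shows how close we come to infection-induced protection. Similar burdens don't prove that the CpGs are equivalent, and measuring CpG's own contribution would require a MOMP-plus-Montanide group. Durability and genital protection remain separate questions.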